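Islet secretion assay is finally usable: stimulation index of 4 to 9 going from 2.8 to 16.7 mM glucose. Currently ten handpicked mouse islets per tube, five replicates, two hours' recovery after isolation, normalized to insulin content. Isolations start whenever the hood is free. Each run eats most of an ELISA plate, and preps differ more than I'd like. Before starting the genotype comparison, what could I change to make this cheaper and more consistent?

Rest the islets overnight and fix your start times. Two hours leaves them recovering from collagenase, and secretion varies with the donor's feeding state and circadian phase. Book the hood for a regular slot, culture in RPMI with 10% serum and 11 mM glucose, and assay at the same hour next day. If you suspect a phenotype that depends on the in vivo environment and could fade in culture, keep the short recovery but still fix the time.

To save wells, try three replicates of five to ten size-matched islets. Preincubate for an hour in 2.8 mM glucose, then take the same islets through an hour each at low and high glucose, followed by acid ethanol extraction. That gives nine samples per mouse, or 18 wells in duplicate, so four mice fit on a plate with standards. Establish dilutions once, freeze samples and run them in batches. Single wells are reasonable if your duplicates agree closely, and HTRF or Lumit may be cheaper if your reader supports them.

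Pilot this on two or three wild-type preps, then process sex-matched littermates of both genotypes together and on the same plate. The mouse is your experimental unit, so spend the savings on more animals. Report basal secretion, stimulated secretion and content separately, because small basal errors swing the index and genotype may alter content itself.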